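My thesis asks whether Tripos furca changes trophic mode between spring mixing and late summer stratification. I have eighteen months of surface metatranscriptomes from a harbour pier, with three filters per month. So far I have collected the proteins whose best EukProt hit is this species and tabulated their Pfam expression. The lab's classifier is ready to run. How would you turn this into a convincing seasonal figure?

Build a second Tripos bin from another database, such as PhyloDB, using exactly your EukProt search settings. Identical reads and an identical classifier can give a switch under one reference and a flat year under another, probably because reference gaps register as zero expression. Your replicate filters would all share those gaps. Check that the second database covers the species, adding a transcriptome if necessary, and disclose any overlap in sources.

Process both bins with the model's own feature list and training scaler, setting absent features to zero. Drop profiles below its completeness threshold, and let the remaining filters vote within each month and database.

Draw two rows of monthly calls, with grey cells for inadequate data. Beneath them, plot each bin's summed transcripts per million for photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy. Highlight only transitions shared by both rows and compatible with the curves. Question even a unanimous phototrophic call if photosynthesis transcripts are scarce.

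Disagreement will not tell you which reference is right, so label it unresolved. Caption everything as prediction until ingestion has been measured.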